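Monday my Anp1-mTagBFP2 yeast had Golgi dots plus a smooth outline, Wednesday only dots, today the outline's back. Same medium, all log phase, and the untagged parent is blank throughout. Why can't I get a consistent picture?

My best bet is the tag. In budding yeast, mTagBFP2 fusions to organelle proteins can give spurious plasma membrane signal that comes and goes between experiments, for unknown reasons. The blank parent only argues against autofluorescence, provided it was mounted and displayed identically.

First check whether the cells really differ. Reopen all three days at the same contrast and compare mid-cell planes taken at the same exposure, because autoscaling or focus can hide a faint outline. Then swap mTagBFP2 for GFP, changing nothing else, and score outlines in both strains side by side on at least three days. If only the blue version has them, it's probably a tag artifact. Its dots are often still usable, once checked against another Golgi marker.

If GFP shows it too, look for a nuclear ring, which would suggest cortical ER, since Anp1 can cycle through the ER. Suspect handling, because time in a pellet or under a coverslip starves cells and disturbs trafficking. Image one culture immediately and again after 30 minutes on the slide. If the outline grows, use an open ConA dish with fresh glucose medium at a steady temperature, and finish within 15 minutes. If it instead follows the starting colony, restreak and compare three clones, favoring a single copy at the native locus because excess Anp1 backs up in the ER.

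Also consider bleed-through from any GFP surface marker in the strain, or calcofluor carried over on a reused chamber. A single-band blue filter fixes the first and fresh glassware the second. Should ER signal persist, try Mnn9 or Vrg4 as your early Golgi marker.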